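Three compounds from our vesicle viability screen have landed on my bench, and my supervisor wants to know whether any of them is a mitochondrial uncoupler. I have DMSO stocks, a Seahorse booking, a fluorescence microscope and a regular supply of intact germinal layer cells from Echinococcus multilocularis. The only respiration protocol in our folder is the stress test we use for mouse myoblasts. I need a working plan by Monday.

The myoblast protocol's ending is what could sink this. It treats whatever survives rotenone plus antimycin A as non-mitochondrial, usually about a quarter of basal. Germinal layer cells may stay near their full rate while remaining responsive to FCCP. Subtracting would leave me dividing by almost nothing, and demanding inhibitor sensitivity would eliminate real uncouplers.

1. I'll attach roughly 100 µg of protein's worth of cells per well to adhesive-coated plates, in Seahorse DMEM with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine.
2. I'll pilot the inhibitors against vehicle, with myoblasts to prove the stocks work. The insensitivity is unexplained and comes from just one laboratory. If my cells don't respond, I'll omit that injection and its subtraction, leaving the mitochondrial share undetermined. If they drop to a clear plateau, I'll correct normally.
3. I'll titrate FCCP from 0.05 to 1.6 µM, expecting a peak around 0.4–0.5 µM. Each compound gets its own titration because its peak may lie several times higher.
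4. I'll record baseline, inject oligomycin to 1.5 µM, then give separate wells compound, FCCP or matched DMSO.
5. From the readings on either side of that last injection, I'll calculate (rate after − rate before) / rate before, checking that the denominator is well clear of cell-free background.
6. I'll include both controls on every plate, run at least three independent experiments, and report concentrations beside responses.
7. For confirmation, I'll treat cells for one hour with compound, starting at 10 µM, or with FCCP or DMSO. Then I'll add 0.1 µM TMRE for 30 minutes, wash, and image about 30 aggregates per condition, dividing each one's integrated fluorescence by its area.

A compound that raises oxygen consumption and dims TMRE has good support as an uncoupler. Normal-looking mitochondria under the electron microscope wouldn't overturn that. If we move to permeabilized cells or isolated mitochondria, I'll test the inhibitors afresh.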